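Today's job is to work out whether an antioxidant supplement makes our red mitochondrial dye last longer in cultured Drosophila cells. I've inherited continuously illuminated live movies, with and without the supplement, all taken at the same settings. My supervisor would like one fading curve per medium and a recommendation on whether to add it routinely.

What needs to last is the fluorescence inside mitochondria. During exposure, dye can escape into the endoplasmic reticulum and still be counted. A cell may even brighten, making the worse medium look protective.

So each medium needs two curves, one for entire cells and one for a mitochondrial mask recalculated at each time point and inspected for reticulum. For both, I'll subtract background from the mean and normalize to frame one. My recommendation will follow the masked curve, with fluorescence outside mitochondria and swelling reported as two further outcomes.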